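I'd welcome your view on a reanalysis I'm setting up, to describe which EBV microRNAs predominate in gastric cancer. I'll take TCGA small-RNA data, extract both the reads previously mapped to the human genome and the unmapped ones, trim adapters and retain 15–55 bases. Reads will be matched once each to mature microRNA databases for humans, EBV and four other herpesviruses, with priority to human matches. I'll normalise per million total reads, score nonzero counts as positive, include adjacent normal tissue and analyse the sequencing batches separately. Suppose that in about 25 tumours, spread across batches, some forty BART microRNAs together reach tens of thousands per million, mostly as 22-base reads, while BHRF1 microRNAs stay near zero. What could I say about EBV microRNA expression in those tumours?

My first thought is whether human fragments could be posing as EBV reads. Trimming down to 15 bases admits sequences short enough to match by chance, but these reads are mostly 22 bases, and human matches get priority. Mismapping would have to supply several percent of a library, across forty different viral sequences, in only some tumours. That is implausible. Giving human matches priority could discard a few ambiguous viral reads, but shared seeds are far short of full-length identity, and recovering the unmapped reads keeps the real viral ones available.

Next I wonder what pooling and the positivity rule do. Index misassignment or carryover can put a few viral reads into negative libraries, and a nonzero threshold would count them, as it would reads from occasional infected lymphocytes. That matters for trace positives, including adjacent normal tissue, but falls orders of magnitude short of this signal, which also recurs across batches.

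Then I consider extraction, adapter ligation and PCR, which favour some small RNAs over others. Ligation can skew individual counts severalfold or more, so close rankings may not reflect molecule numbers. It would hardly erase every BHRF1 species while sparing forty BARTs. Dividing by total reads changes the scale with library composition, but leaves the ratio between those families untouched.

So I would say that these roughly 25 tumours express EBV microRNAs abundantly, at several percent of total reads, and that BART microRNAs overwhelmingly predominate, with little or no BHRF1 expression. This is the expected pattern for EBV-associated gastric carcinoma, consistent with latency I or II, where the latency III transcription that supplies BHRF1 microRNAs is silent. I would report these tumours separately from trace positives and describe the order of individual BARTs as read abundance.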